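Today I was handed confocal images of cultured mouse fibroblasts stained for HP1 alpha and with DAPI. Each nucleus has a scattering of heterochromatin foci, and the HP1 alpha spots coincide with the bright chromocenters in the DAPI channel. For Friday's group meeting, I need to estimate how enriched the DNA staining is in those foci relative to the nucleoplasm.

I would distrust DAPI for Tetrahymena Pdd1p bodies, which look dim with it despite intense anti-DNA antibody staining and probably concentrate DNA. Those call for the antibody, backed by FISH. These are mouse chromocenters, though, and their dense DNA is DAPI-bright, so the existing images will do. I will outline foci using HP1 alpha in unsaturated sections, subtract background, and divide their mean DAPI intensity by that of the nucleoplasm, excluding nucleoli. I will call this relative staining, since their AT-rich satellite DNA also favors DAPI binding.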